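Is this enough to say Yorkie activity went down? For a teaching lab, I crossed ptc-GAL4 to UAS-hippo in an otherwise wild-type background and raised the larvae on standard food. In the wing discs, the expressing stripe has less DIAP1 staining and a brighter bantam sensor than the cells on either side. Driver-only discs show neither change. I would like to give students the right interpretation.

Yes. Those two readouts become misleading when TOR is hyperactivated, as with Rheb expression or Tsc1 loss, because DIAP1 protein and bantam activity can then fall together without a detectable change in Yorkie. You manipulated the Hippo pathway directly, and there both remain useful measures. Hippo activates Warts, which inhibits Yorkie, so less DIAP1 and less bantam activity are just what you should see. Tell your students that Yorkie activity is reduced in the stripe, and remind them that a brighter sensor means less bantam activity.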